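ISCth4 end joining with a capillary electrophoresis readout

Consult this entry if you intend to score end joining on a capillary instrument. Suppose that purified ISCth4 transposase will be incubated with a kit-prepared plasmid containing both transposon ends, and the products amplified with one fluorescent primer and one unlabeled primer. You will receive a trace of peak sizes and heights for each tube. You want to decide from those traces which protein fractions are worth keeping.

The main risk is a missing junction peak from a perfectly active fraction. Kit-prepared plasmid is mostly supercoiled. ISCth4 makes detectable junctions in vitro on linear donor, but not on the same plasmid supercoiled. A trace may form below the detection limit, but longer injections or extra PCR cycles will not make the enzyme join more ends.

1. Linearize the donor before it meets the protein. This is the most important change. Use one site away from both ends, their flanks and the amplified stretch, such as a suitably placed unique ScaI site in a pUC19 backbone. Confirm the digest on a gel. It is unresolved whether the gain comes from losing supercoils or from opening the circle, but the cut accomplishes both.

2. For each fraction, combine 500 ng of cut donor with 500 nM transposase in 100 μl containing 5 mM magnesium acetate. Allow 18 hours at 37°C. Treat this as a usable recipe that may leave room for improvement.

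3. Prepare separate negative controls with active protein on linear one-end donor and inactive protein on linear two-end donor. These reveal peaks that arise without joining.

4. Stop the reactions and amplify 5 μl for 35 cycles, with both primers facing outward through the ends. Amplification is needed because joining remains inefficient.

5. Add the two primer-to-end distances and allow for a short spacer. Look for a peak of that length, and do not score other sizes as activity.

6. Repeat the PCR with unlabeled primers, clone the matching product and sequence about two dozen colonies. Most may not be junctions, and size alone cannot identify one. Check that the spacers correspond to the donor's flanks.

7. If no fraction gives a junction, do not discard them yet, as cutting has been shown to help with only one donor and site. Use a synthetic junction to test both the PCR and integration activity. Leave the integration target supercoiled, since linear target reacts far more slowly.

Screen the fractions on linear donor, and keep those that give verified junctions.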